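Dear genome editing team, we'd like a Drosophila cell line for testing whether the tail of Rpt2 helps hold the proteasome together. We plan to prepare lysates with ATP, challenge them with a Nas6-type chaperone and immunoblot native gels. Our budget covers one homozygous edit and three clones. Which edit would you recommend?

Your single edit has to represent complete loss, and things declared dead often aren't quite. Irradiated soil, for example, can retain a few bacteria that multiply enough to distort later counts. If we merely clipped the terminal residue, the remaining tail might bind well enough for you to conclude that it was never needed.

That false negative occurs with budding yeast Rpt2. Unlike Rpt3 and Rpt5, it shows no Nas6 sensitivity after losing one residue, and a modest response after losing its three-residue docking motif. We can only suspect the same in flies, but recommend deleting all three. Yeast tolerates this with enough 26S to assay. Please confirm that in your clones, then challenge them at chaperone doses that leave parental proteasomes intact.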